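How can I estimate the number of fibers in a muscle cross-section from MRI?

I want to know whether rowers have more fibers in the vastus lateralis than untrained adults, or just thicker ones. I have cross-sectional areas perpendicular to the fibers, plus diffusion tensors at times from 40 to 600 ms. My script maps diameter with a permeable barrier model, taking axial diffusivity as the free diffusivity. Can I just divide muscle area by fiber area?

Correct the diameters first. Axial diffusivity probably overstates the free diffusivity D0, so the model sees too much restriction and returns thin fibers. Your count varies as 1/a², so a diameter a that is a fifth too small inflates it by more than half.

Average each person's radial diffusivity across the muscle at every time, and fit D0, time scale τ and membrane density ζ without constraints. Divide D0 by mean axial diffusivity beyond 50 ms, then use the cohort's ratio to scale everyone's axial value. It should be near 0.9, although that figure comes from one scanner without histology.

With D0 fixed there, restrict τ around the regional results, roughly 350–750 ms. For each voxel, take the median best match from 100 random, noise-matched dictionaries of 1,000 curves, with ζ spanning 0.1–3. Then a = 2√(D0·τ)/ζ.

Recalculate the counts with D0 10% higher and lower, and from the regional free fits. Believable diameters prove little, because random parameters give them too. Trust the ordering of your participants more than their absolute counts.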